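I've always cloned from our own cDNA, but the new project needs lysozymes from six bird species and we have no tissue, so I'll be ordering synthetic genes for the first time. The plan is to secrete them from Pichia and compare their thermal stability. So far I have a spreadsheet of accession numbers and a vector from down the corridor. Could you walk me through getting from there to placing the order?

I'd order each mature lysozyme sequence, codon optimised for Pichia and cloned into your vector by the supplier. The genes are only about 400 bp, and verified plasmids usually take two to three weeks. Fragments are cheaper if you're happy to clone them yourself.

First, have the borrowed plasmid fully sequenced to confirm its promoter, marker and secretion signal. Then download the protein sequences and align them with hen lysozyme. Check that they're complete and all the same type, since birds have both c-type and g-type enzymes. Mature c-type has about 129 residues and eight conserved cysteines.

Synthesis copies any database error, which could then pass for a species difference. Compare each entry, residue by residue, with an independent sequence from that species, ignoring copies of the same submission. Look especially for lost cysteines, new prolines or mismatches beside a gap, and choose the version supported by raw reads and conservation.

Remove each native signal peptide, using UniProt or SignalP, and fuse the remainder in frame with the vector's leader. For alpha factor, I'd go directly after the Kex2 site, because the spacer repeats often leave extra residues that can alter stability. Include a stop codon and skip tags, as c-type lysozymes purify well by cation exchange.

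Paste the proteins into the supplier's optimiser, excluding your cloning sites and the site you'll linearise with, usually SacI or PmeI for AOX1 vectors. Add hen lysozyme if it's missing, so you can benchmark against commercial protein.

Before approving the order, translate each complete construct and check both junctions. Send the supplier your vector, and plan to midiprep what comes back, since each transformation takes 5 to 10 µg.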